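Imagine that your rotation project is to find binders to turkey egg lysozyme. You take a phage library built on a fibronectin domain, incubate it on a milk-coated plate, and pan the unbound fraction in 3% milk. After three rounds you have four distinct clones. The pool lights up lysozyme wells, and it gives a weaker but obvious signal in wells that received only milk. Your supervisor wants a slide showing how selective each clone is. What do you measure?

Look at what is in the blocker. Milk contains α-lactalbumin, a relative of your target. The two share under forty percent of their sequence and carry opposite net charges, yet they fold in the same way.

You will object that you removed the milk binders at the start. You tried to, but a clone can come through that treatment and bind α-lactalbumin just as well as lysozyme. Perhaps other milk components mask the protein, or perhaps purifying and immobilising it changes its shape. We do not know the cause, and there is too little evidence to say how common it is. So you check your own clones.

Start on paper, listing the blocker's proteins and looking for relatives by fold as well as sequence. Next, compare target and milk-only wells for every round. That obvious milk signal may be cross-reactivity.

Now buy purified bovine α-lactalbumin, and write down whether it is calcium-depleted. This is your most important control. Add bovine serum albumin as an unrelated protein from the selection and, if you have room, cytochrome c to match lysozyme's charge. Had you used serum albumin alone, a completely cross-reactive clone could have passed.

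Titrate each clone against both relatives in twofold steps from about 0.08 to 10 micromolar, going lower if the responses saturate. Test the unrelated proteins at the top concentration. Repeat the panel with the unselected scaffold.

On your slide, put the Kd for α-lactalbumin divided by the Kd for lysozyme, from the same orientation and model. One means no preference. Flag any Kd beyond your range as approximate, and remember that oligomers on crowded surfaces give apparent affinities.

If only the two relatives bind and the parent is silent, suspect a shared epitope. If unrelated proteins bind, suspect stickiness. And if no clone is selective enough, switch blocker, counter-select with purified α-lactalbumin, and measure again.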